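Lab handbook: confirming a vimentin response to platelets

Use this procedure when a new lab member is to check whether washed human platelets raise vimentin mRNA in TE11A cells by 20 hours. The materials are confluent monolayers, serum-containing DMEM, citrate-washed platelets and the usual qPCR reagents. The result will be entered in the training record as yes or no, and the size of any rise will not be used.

Platelets induce vimentin mRNA in TE11A cells even in ordinary DMEM. When response strength matters, adding 2 mM EGTA just beforehand enlarges the induction, though exceeding 3 mM almost abolishes it. This check asks only whether a rise occurs, so ordinary medium suffices.

1. Feed with fresh medium, so that all wells start alike.
2. Add platelets at about 2 × 10⁷/mL, leaving replicate wells untreated for a baseline.
3. Rinse and harvest at 20 hours, because five hours is too early.
4. Compare normalized vimentin with the baseline, and record whether it rose.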